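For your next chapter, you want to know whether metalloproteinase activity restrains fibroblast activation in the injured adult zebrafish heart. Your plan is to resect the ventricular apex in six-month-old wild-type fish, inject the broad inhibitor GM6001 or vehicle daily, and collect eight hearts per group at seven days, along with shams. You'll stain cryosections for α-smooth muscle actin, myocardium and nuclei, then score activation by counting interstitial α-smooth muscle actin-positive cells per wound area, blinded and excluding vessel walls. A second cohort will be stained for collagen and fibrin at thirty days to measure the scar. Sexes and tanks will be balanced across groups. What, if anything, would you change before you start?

Your comparison rests on one number, the density of interstitial cells carrying α-smooth muscle actin at seven days, so let us ask what could move that number or hold it still.

Vascular smooth muscle could inflate it, but you exclude vessel walls. Border cardiomyocytes can switch on this actin, but your myocardial stain identifies them. Blinding and balancing deal with scorer, sex and tank effects. Seven days is a sensible time to catch the fibroblast response, and eight hearts should reveal a large difference.

Now, why does this actin stand for activation at all? The convention comes from mammalian wounds, where activated fibroblasts commonly mature into contractile myofibroblasts and build a lasting scar. Your animal regenerates its heart. Its fibroblasts can turn on periostin and collagen, then quieten again, with many expressing little smooth muscle actin. You would probably be counting only a fraction of the cells you care about.

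Follow that through to the result. If GM6001 doubled the number of matrix-producing fibroblasts without making them contractile, your count would stay flat, and you would wrongly conclude that metalloproteinases do not restrain activation. More fish would not repair that error.

Could the thirty-day scar rescue the interpretation? It could not, because inhibiting metalloproteinases slows collagen breakdown directly, so a larger scar need not mean more activation. The inhibitor's breadth is otherwise acceptable, since your question concerns the enzyme class as a whole.

I would therefore change the primary readout. Detect the periostin transcript postnb by fluorescent in situ hybridization, and count positive interstitial cells per wound area, keeping actin as a secondary description and leaving the rest of the design alone. Before committing the cohorts, confirm on a few untreated hearts that the probe separates injured tissue from sham. I am fairly confident that actin alone would undercount activation, though whether the inhibitor increases activation remains open.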